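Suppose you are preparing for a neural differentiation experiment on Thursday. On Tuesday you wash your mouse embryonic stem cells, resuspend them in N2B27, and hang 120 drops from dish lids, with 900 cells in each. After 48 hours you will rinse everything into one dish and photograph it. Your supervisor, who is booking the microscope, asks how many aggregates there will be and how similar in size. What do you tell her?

Most of you will say 120, all alike. That works for drops containing serum and LIF, or for N2B27 in round-bottomed wells. But an N2B27 drop typically makes several unequal aggregates, so tell her to expect possibly hundreds, smaller and mixed in size. The evidence is only qualitative, so get your own number. Just before pooling, photograph about ten intact drops and measure every aggregate, small ones included. Multiply the mean count by 120, then by the fraction you recover. If she needs matching aggregates, seed non-adherent, round-bottomed wells.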